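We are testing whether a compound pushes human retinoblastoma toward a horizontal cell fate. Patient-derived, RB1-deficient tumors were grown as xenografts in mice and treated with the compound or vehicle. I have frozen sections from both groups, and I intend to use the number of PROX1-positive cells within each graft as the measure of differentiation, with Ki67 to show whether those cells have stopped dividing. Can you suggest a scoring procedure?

A simple PROX1 count could credit your compound with making neurons when the cells are still cone-like tumor cells, which can express PROX1 too. Likewise, falling Ki67 among them might only mean that the tumor has slowed. These grafts are human, so the concern applies despite the mouse host.

Combine DAPI, PROX1, Ki67 and a cone marker on each slide. Pick RXRγ, CRX or OTX2 according to which labels vehicle-treated tumor while sparing horizontal cells in normal retina. Examine nuclei through z-stacks, and accept only PROX1-positive, cone-negative cells as possible horizontal cells. Report their number per graft and the proportion with Ki67, and score double-positive cells separately.

In each arm, divide double-positive cells by all PROX1-positive cells. If that value is high, test whether LHX1 gives a lower one. Use further panels to check candidates for human origin and, if they are cycling, for the progenitor marker VSX2.

This approach is unproven in xenografts. Before claiming a change of fate, seek a broad horizontal cell expression program by single-cell RNA sequencing.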